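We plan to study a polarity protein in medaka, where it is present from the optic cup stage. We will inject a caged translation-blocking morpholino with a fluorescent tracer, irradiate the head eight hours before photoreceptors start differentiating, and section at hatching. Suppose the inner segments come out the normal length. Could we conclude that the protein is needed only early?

That inference requires the protein to be absent, whereas your method only stops more from being made. Cells can coast on what they have accumulated, so a late block can look harmless even when its target is essential. In your embryos, protein left from the optic cup could carry photoreceptors through the critical period and hide a real late role.

In zebrafish photoreceptors, probably for this reason, uncaging against polarity proteins needs nearly a day of lead. Irradiation at about 30 hours post fertilization works for an onset at 52, while a ten-hour lead does little. For medaka this is only a suspicion, and the interval may differ. Start about 22 hours ahead, bracket that with earlier and later times, and check that layering survives. Before interpreting normal inner segments, stain siblings at the onset of differentiation to see whether the protein has actually gone.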